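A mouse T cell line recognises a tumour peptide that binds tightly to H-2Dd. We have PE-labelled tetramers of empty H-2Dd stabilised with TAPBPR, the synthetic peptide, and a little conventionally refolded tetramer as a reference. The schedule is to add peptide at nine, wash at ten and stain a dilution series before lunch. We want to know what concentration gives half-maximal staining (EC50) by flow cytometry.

Every H-2Dd molecule here starts out bound to TAPBPR, which widens the groove and weakens peptide binding roughly a hundredfold. Even a tight binder therefore loads slowly.

Staining depends on loaded sites, so:

Useful sites = total sites × fraction loaded.

At ten o'clock that fraction will still be below one. Washing cannot raise it, and a filter removes only chaperone that has already let go. More tetramer is then needed for the same signal, so expect an EC50 two to three times that of fully loaded material. The remedy is to give loading more time.

1. Incubate overnight at 4 °C with a tenfold molar excess of peptide over MHC monomer.
2. Block with tenfold excess biotin for an hour at room temperature.
3. Wash with about 1,000 volumes of PBS on a 100 kDa filter.
4. Confirm by SDS-PAGE, beside a no-peptide control, that TAPBPR (45–50 kDa) has gone. Otherwise, load longer and verify peptide binding.
5. Titrate alongside refolded and irrelevant-peptide tetramers, since saturation hides incomplete loading.

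The penalty estimate rests on one peptide, and even fully loaded material may trail the refolded reference.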